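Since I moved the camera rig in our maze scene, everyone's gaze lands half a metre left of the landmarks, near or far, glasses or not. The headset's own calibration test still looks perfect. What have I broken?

You have most likely left the gaze ray's origin behind when you moved the rig. A miss of the same distance near and far means a position error, whereas a rotation or calibration error would grow with distance.

Draw the ray with Debug.DrawRay, pause, and see whether it starts between the eyes. If it doesn't, check the first two causes below. If it does, go to the third.

1. The origin is calculated in the wrong space or includes an old offset. Use cam.TransformPoint(localOrigin) and cam.TransformDirection(localDirection), where cam is the tracked headset camera's transform, and remove any hard-coded position.
2. The script refers to the wrong object, such as the rig root, a spare camera or a gaze object that didn't move with the rig. Assign the headset camera explicitly in the Inspector, and look for a stray local offset of about 0.5.
3. The ray is right, but the gaze marker or replay still uses the old rig position. Set the marker's world position directly from hit.point.

If none of these fits, restore the old rig position and move the maze instead. Afterwards, test near and far landmarks while facing several directions.

Keep the affected recordings. If you logged head pose and gaze direction, you can cast the rays again from the correct origin.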